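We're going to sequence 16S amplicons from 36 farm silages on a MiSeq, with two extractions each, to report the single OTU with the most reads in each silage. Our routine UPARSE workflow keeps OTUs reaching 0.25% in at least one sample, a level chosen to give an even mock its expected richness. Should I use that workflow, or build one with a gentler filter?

Your filter was fitted to plentiful organisms and will meet many sparse ones. Rules built on familiar positives tend to lose the atypical ones, as when requiring amyloids to dissolve on boiling excludes the most resistant. Your table may well lack real, rare silage bacteria, and in a richness comparison that would be a reason not to tune the cutoff on the mock.

But those losses can only change an answer that depends on the organisms lost. You want each sample's top OTU, which in silage will stand far above 0.25%. Deleting minor OTUs neither takes reads from it nor adds reads to a rival, so both filters will name the same winner. Use your routine workflow unchanged, and report the leading OTU for each silage.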